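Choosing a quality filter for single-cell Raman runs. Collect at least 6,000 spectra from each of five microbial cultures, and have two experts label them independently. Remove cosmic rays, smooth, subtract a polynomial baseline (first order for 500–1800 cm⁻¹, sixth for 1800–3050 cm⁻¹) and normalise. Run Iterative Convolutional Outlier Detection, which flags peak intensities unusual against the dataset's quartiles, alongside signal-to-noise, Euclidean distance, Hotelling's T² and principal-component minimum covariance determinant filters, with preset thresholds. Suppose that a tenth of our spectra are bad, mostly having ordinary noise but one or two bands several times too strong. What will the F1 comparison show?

The bad spectra have ordinary noise, so their defect lies in peak height, which Iterative Convolutional Outlier Detection tests directly. Baseline subtraction also affects heights, but these polynomials are too broad to erase or create a severalfold excess in a narrow band, and every filter receives the same corrected data. Another reasonable baseline is unlikely to change the ranking.

Expect the peak-based detector to have the best or joint-best F1, since 10% contamination shifts quartiles little. Signal-to-noise should do poorly because stronger bands can look like better signal. Euclidean distance dilutes local faults among whole-spectrum variation, while outliers inflate the covariance behind Hotelling's T². Minimum covariance determinant resists that inflation and is probably the closest rival.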